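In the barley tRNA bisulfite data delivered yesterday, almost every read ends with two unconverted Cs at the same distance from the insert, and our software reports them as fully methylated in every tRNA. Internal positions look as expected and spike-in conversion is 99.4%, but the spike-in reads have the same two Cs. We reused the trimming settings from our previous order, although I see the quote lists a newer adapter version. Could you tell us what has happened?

The two Cs are most likely adapter bases left by the old trimming settings. Their fixed position and presence on the spike-in point to library preparation rather than methylation, and 99.4% conversion is good. You shouldn't need to resequence.

1. Compare a few raw reads with the adapter version on the quote, checking for extra bases or a UMI beside the insert.
2. Retrim the raw files with the matching adapter. If the Cs belong to a linker, remove that fixed length after adapter trimming, since removing all terminal Cs would bias real calls.
3. Realign and confirm that spike-in reads end at their expected base and the two calls disappear.

If they persist, mask those positions and send us your trimming command and some raw reads to check against the library layout.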